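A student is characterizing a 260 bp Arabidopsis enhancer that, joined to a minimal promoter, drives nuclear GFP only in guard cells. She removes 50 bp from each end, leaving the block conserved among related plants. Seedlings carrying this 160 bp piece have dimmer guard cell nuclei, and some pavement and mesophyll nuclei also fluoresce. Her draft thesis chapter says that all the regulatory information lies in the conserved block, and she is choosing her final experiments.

Question 1. Does the guard cell signal support her statement?

It does not. It shows only that the block can drive some expression in isolation. Enhancers can pack activating and repressing elements together, and the weaker, wider pattern suggests that guard cells may now be labeled through broad activity that is controlled differently in the whole enhancer. Her reference should be the shortest fragment that stays specific, currently the 260 bp piece. It should extend past the conserved block, because stringent alignments can miss functional edges.

Question 2. Which experiment matters most, and how should she check a surprising result?

She should compare deleting the flanks with replacing them by unrelated 50 bp sequences, altering the left, the right and both. These operations create different spacing and junctions, so a block that works alone can be completely silent between replaced flanks. For every construct, she should score guard, pavement and mesophyll cells separately.

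If the tests disagree, she should not assume that the replacement happened to create a repressor site. That is less likely if separate, nonoverlapping replacements each silence GFP. She should try a second replacement sequence and native truncations of intermediate length, remembering that activity need not fall steadily with length. Silence must be confirmed in several independent lines carrying the transformation marker, grown beside the intact reference.

Question 3. How should she examine the block itself, and what may she then claim?

She should test it in reverse orientation to see whether its guard cell activity survives. Next, she should split it and mutate it in short segments, looking for parts that drive expression and parts that dampen it. Informative mutations must then be repeated within the reference.

She may report necessity and sufficiency only for the contexts tested. Silence after flank replacement would not prove that the flanks counteract repression in the block, or that the endogenous locus behaves alike. Evidence on how commonly such disagreements occur is thin, so she needs her own comparison.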